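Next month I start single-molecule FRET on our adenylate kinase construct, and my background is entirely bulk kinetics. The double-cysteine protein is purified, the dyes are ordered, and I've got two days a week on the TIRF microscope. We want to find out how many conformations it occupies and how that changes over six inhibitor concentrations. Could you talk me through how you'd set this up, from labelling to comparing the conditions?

I'd immobilise the protein and fit hidden Markov models, but check the timescale first. Adenylate kinase can open and close in microseconds to milliseconds, so TIRF may show one averaged peak that shifts with inhibitor. Pilot apo and saturating inhibitor, and move to confocal photon-by-photon analysis if exchange is too fast.

Assuming maleimide dyes, reduce the protein, desalt, and label about 50 µM at pH 7.0 to 7.5 with a three- to fivefold excess of each dye for two hours. Remove free dye and confirm activity. Tether 50 to 100 pM on PEG/biotin slides through neutravidin and a biotin tag or biotinylated anti-His antibody.

Image with Trolox and an oxygen scavenger at 20 to 100 ms per frame, using alternating excitation. Keep traces with one donor, one acceptor and single-step bleaching, and correct for leakage, direct excitation and gamma. Collect a few hundred per concentration across three days, covering zero and roughly 0.1 to 30 times Kd. Run all six each day so drift can't mimic a dose response.

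Fit all conditions with shared FRET states, for example in tMAVEN, comparing one to four states by model evidence and reproducibility. Treat that count as a minimum. Plot occupancies against concentration, bootstrap by molecule, and compare the midpoint with your bulk affinity.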